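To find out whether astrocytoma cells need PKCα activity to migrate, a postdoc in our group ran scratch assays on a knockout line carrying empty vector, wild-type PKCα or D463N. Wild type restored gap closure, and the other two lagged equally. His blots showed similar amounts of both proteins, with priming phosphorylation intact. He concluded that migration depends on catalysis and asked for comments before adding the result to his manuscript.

For now, he can report only that D463N did not rescue, which could reflect missing catalysis or a changed conformation. Priming does not exclude the latter. D463N binds ATP over 1,000-fold more weakly than wild type and is regulated differently, whereas the equally inactive D463H loses about 100-fold and resembles or exaggerates wild type. He should proceed as follows.

1. Add D463H to the existing panel. This is the change most likely to alter the conclusion. An ATP-binding lysine mutant is a poor substitute because it can also impair priming.

2. Measure ATP and ADP binding by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold nucleotide dilutions from millimolar concentrations. Without saturation, report a lower bound on Kd. A single-concentration thermal shift will not do, since nucleotides stabilize both mutants.

3. Calculate occupancy as [ATP]/([ATP] + Kd), ignoring ADP competition. For an illustrative wild-type Kd of 5 µM at 2 mM ATP, binding that is 100-fold weaker gives 80%, and 1,000-fold weaker gives 29%.

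4. Treat cells with 500 nM PMA for 0, 4 and 24 hours. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100, and rely most on the mutant closest to wild type.

5. Repeat the scratch assay with every construct at matched protein levels.

If either mutant restores closure, migration can occur without catalysis in this setting. Because D463H is a gain-of-function allele that might bypass a normal requirement, he should check whether it outperforms wild type at endogenous expression. If both fail and one has near-normal regulation, his claim gains support. Acute inhibition can corroborate it, although ATP-competitive drugs also change conformation.

Occupancy remains an unproven explanation, the cell evidence comes mostly from overexpression in one glioma line, and other groups' findings are inconsistent. He should use steps 2 and 4 to check that the alleles differ in his hands.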